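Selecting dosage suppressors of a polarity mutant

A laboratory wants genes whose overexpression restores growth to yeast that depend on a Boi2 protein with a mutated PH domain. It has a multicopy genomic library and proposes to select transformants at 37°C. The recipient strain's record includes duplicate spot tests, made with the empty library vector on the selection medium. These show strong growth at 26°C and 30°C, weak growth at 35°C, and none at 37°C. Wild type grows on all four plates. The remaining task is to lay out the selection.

Growth on a warm plate reflects both the damage heat does to a mutant protein and the changes heat causes in the rest of the cell. These effects can pull in opposite directions. Certain lipid-pocket mutants fail at 35°C but grow at 37°C, perhaps helped by a rise in PI(4,5)P2. Although the evidence covers few alleles, it justifies an intermediate plate when screening for new conditional mutants or classifying untested ones.

Here the classification is already done. The same strain, carrying the relevant vector on the relevant medium, has been examined across the range, and it shows no recovery with heat. Its poorest growth is at 37°C, so the selection should proceed at that single restrictive temperature.

1. Grow the recipient at 26°C and transform it with the library. In parallel, transform it with empty vector and with a plasmid carrying wild-type BOI2.

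2. Plate a small, measured portion at 26°C to estimate the total number of transformants. Aim to cover the library several times over.

3. Plate the remainder on selective medium, allow recovery overnight at 26°C, and transfer the plates to an incubator verified to be at 37°C. Treat the controls identically.

4. Pick colonies over the next several days. The BOI2 control should grow, while the empty-vector plates reveal the background of spontaneous survivors.

5. Recover each candidate plasmid and introduce it into fresh mutant cells. Keep those that again permit growth at 37°C, which excludes survivors caused by chromosomal changes.

6. Identify the inserts, set aside those containing BOI2 or its paralog BOI1, and subclone the others to find the responsible genes.

Report the confirmed genes as dosage suppressors of this allele at 37°C. A fresh temperature series would become necessary if the allele were moved into a different construct, but this selection uses it unchanged.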